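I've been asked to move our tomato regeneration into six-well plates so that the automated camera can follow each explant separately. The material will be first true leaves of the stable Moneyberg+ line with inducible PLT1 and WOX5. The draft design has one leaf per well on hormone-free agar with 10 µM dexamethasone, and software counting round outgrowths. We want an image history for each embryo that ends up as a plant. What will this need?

The histories are only useful if some end in plants, so I have to start with how the inducer reaches the leaf. A well of dexamethasone agar exposes tissue just as a dish does. In this line that means masses of globular structures stalling before the cotyledonary stage. I'll apply it locally with alginate beads, accepting fewer embryos in return for ones that can finish developing.

The software needs changing too. Counting round objects would reward exactly the treatment that fails.

Here is my order of work.

1. I'll pipette 10 µl drops of sterile 1.6% alginate into plenty of 1% calcium chloride.
2. The beads will sit for more than an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8.
3. I'll move them into that medium plus 10 µM dexamethasone. There isn't an established loading time, so I'll begin with two hours and keep it consistent.
4. Every well gets agar with neither hormones nor dexamethasone. One bead on each leaf's adaxial face seems a sensible first attempt. A few wells will get solvent-only beads to show background growth.
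5. From about week four, I'll count cotyledonary embryos per leaf, confirming the stage by eye.
6. I'll grow those embryos on under their well numbers, allowing some eleven weeks from induction to shoots.

I shouldn't write a cause for the arrest into our methods as though it were settled. Competition among embryos, excessive overall PLT1 and WOX5, and overlong induction are all candidates. If the last is right, a short spell on inducing agar might serve, but whether that matches beads in tomato is still open. Beads work regardless, so I'm rewriting the design around them and ordering the alginate.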